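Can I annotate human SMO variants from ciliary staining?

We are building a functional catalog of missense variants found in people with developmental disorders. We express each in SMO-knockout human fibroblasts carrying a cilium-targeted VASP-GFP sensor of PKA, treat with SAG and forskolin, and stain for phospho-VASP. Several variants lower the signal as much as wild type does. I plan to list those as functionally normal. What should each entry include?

Measure SAG-induced GLI1 mRNA for every variant, and give it its own column beside the sensor result. SMO can suppress this sensor while being unable to activate transcription, as the mouse W622A/R632A/R633A mutant does. Your current rule would call that protein normal. Low staining does not even guarantee normal PKA binding.

Run qPCR and imaging on matched cultures after 24 hours in 100 nM SAG. Give the imaging wells a 15-minute forskolin pulse, beginning at 100 nM and tuning to a midrange response. Score background-subtracted phospho-VASP over background-subtracted GFP, and check that ciliary SMO levels are comparable, since overexpression might mask a mild defect.

Include knockout cells, wild type and the human equivalent of mouse A635S. That change is meant to make the pseudosubstrate phosphorylatable, and it weakens suppression, though not necessarily to knockout levels. Where the assays split, write "suppresses the ciliary sensor but does not induce GLI1."

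The evidence comes from engineered mouse cells, and labs do not all agree, so test human versions of both mutants in your system first.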